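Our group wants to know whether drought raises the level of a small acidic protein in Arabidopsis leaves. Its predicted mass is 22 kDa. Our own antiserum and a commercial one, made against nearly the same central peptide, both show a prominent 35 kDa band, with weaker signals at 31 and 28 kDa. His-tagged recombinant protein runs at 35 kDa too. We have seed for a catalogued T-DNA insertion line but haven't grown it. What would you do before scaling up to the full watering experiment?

Sow the insertion line, because the identity of the 35 kDa band is still open. Sera against one peptide can recognize the same unrelated leaf protein, and a tag can retard a standard beyond its added mass. Your target may be one of the weaker, lower signals.

Check homozygous plants for full-length transcript, since a catalogued insertion does not guarantee a null. If expression persists, use another allele or a verified knockdown. Get an antibody against either terminus, and pick a tissue where the mRNA is plentiful. Then blot equal loads of mutant and wild-type extract with all three antibodies, scoring the 35, 31 and 28 kDa bands individually.

For a position reference, transfect protoplasts with untagged construct, tagged construct or empty vector, and probe with your antiserum. Go by the untagged product, as no fixed subtraction corrects for a tag.

Carry forward the band that matches this product and drops in the mutant with every antibody. The lower bands must pass those tests too, because faintness proves nothing.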